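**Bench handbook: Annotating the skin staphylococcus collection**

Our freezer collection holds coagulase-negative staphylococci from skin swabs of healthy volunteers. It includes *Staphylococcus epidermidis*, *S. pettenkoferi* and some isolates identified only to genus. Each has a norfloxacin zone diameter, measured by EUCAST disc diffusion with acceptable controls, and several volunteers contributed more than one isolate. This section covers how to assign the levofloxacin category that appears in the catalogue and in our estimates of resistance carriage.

Most people would start by labelling every zone of 17 mm or more "susceptible, increased exposure" (I). That can undercount resistance in *S. pettenkoferi*, whose usual zone is around 36 mm and whose resistant isolates can still reach 22–25 mm. Steps 2 and 3 matter most.

1. **Identify each isolate to species.** Pooling species hides their different baselines.
2. **Compare each zone with that species' usual size.** A loss of over 10 mm is a warning even when the cutoff is met.
3. **Hold unusually small passes and measure the levofloxacin minimum inhibitory concentration (MIC).** For *S. pettenkoferi*, use below roughly 30 mm. This is a cautious trigger based on sparse evidence, so never treat it as a resistance breakpoint or transfer it to other species.
4. **Test directly when the answer matters most.** Consider an MIC at any diameter if a clinical isolate is referred for bloodstream or bone treatment. Also test screen failures when levofloxacin is needed, because resistance can affect norfloxacin alone.
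5. **Assign the category from the MIC.** EUCAST version 15 makes values above 1 mg/L resistant, and values above 0.001 up to 1 mg/L I. Without testing, write "not determined" and explain, so that nobody assumes susceptibility.
6. **Verify conflicts by another method.** Follow broth microdilution with a gradient strip to guard against technical error. Mutations in gyrA and parC add support. Confirmed resistance takes precedence over the disc.
7. **Check the trigger on our collection.** Plot zones against MICs for this species alone, with one isolate per volunteer to avoid double counting. Look between 17 mm and the main cluster, and place the trigger near that cluster's lower edge.
8. **Calculate the miss rate.** Divide resistant isolates that passed by all resistant isolates. This shows how much resistance the screen overlooks, although small counts make it imprecise.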